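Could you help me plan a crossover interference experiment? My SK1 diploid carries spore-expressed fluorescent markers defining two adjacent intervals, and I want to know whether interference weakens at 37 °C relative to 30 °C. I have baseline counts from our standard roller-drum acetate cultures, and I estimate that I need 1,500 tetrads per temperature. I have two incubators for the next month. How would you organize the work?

The most important decision is to move sporulation onto plates. At 37 °C, expect fewer than one SK1 cell in ten to sporulate in liquid, while the large majority can do so on agar. Your tubes could easily persuade you to settle for a milder temperature or a heat pulse that you do not need. Repeat the baseline on plates as well, so that temperature is the only difference.

1. Inoculate at least three independent colonies into 5 mL YPD each and grow them overnight at 30 °C. Skip acetate pregrowth.
2. Spin gently for two minutes and resuspend each pellet in 450 µL sterile water.
3. Spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Put one plate from each culture at each temperature for ten days. An earlier harvest is unvalidated and would need a time course.
5. Scrape a quarter of each lawn into 1 mL water with a bent pipette tip, taking more if necessary. Leave the asci undigested and score within three days.
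6. Count at least 200 cells twice. Efficiency is asci divided by the sum of asci and unsporulated cells. Record four-spored asci separately, because heat can increase the share with only one or two spores.
7. Divide 1,500 by the fraction of all cells that are tetrads. If that fraction were 0.3, you would image 5,000 cells.
8. Dissect about 24 tetrads per temperature to check viability, bearing in mind that this says nothing about incomplete asci.
9. Confirm that each marker segregates 2:2 before calculating interference, since a spore that loses fluorescence can look recombinant.

The evidence favors this procedure as a whole, without establishing why it works, so keep the pregrowth as written. If you add another background, pilot it both ways, as many fail at 37 °C even on agar.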